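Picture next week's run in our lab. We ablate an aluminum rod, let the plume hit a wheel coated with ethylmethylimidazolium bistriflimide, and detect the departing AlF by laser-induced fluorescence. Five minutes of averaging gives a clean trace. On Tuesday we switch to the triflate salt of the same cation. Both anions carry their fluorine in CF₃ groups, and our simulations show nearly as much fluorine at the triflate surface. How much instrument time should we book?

Most of you would scale by exposed fluorine and book six minutes. But expect triflate to give only a tenth of the AlF, or slightly less. Competing chemistry is the likely reason, though the mechanism is unproven. So plan from a signal ratio, r, measured for the anion itself. Start with 0.07–0.10 here, and multiply your time by 1/r if signal shot noise dominates, or 1/r² if background dominates. At 0.07, five minutes becomes about seventy minutes or seventeen hours. That range rests on one apparatus, so first check it against bistriflimide at identical fluence.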